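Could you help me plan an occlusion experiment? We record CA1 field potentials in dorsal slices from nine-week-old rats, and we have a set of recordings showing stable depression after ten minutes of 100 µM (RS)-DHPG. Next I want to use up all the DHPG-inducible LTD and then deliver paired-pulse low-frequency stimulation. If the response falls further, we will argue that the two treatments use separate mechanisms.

Establish saturation first. Your dose gives only about half-maximal LTD, because the dorsal EC50 is near 120 µM, so further depression could occur even through a shared mechanism.

Apply 1 mM for ten minutes, with 300 µM and 3 mM in separate slices, and measure LTD 40 minutes later. Attempt occlusion only once the top two doses agree, rechecking if you repeat applications. Evidence for these doses is limited and millimolar selectivity is untested, so confirm that fibre volleys hold steady and that combined mGlu1 and mGlu5 antagonists block the depression.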